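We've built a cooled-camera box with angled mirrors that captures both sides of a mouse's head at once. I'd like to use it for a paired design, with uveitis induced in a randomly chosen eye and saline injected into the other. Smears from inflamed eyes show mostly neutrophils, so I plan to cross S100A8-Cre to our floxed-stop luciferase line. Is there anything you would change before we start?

Yes, breed LysM-Cre instead. S100A8-Cre can miss even heavily neutrophilic uveitis in a live mouse, perhaps because nearby skin glows, and your mirrors will collect that light too. LysM marks myeloid cells more widely, but visible contrast matters most here.

Background changes from session to session, so include the top of the head in each image and compute (uveitic eye flux − saline eye flux) / fur flux. The evidence for this ranking is modest, so first check in a few intact mice that this value rises above baseline and follows flow cytometry.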